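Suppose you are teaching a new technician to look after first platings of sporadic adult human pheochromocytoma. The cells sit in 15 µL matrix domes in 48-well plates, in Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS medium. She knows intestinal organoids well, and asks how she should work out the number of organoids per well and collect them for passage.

Start from where growth appears. Organoids emerge outside the dome from about two weeks or later, while cells inside often contract into a dense cluster. Therefore:

Total organoids = outside organoids + any inside organoids.

A dome-only count drops the first term, whose size cannot be inferred from the second. So she must image wall to wall, tallying clusters separately. Anything outside is also exposed to the pipette, so she should feed gently from a clear spot and inspect the withdrawn medium. For passage, she should collect medium, floor rinse and dissolved dome, keeping organoids and clusters alike.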